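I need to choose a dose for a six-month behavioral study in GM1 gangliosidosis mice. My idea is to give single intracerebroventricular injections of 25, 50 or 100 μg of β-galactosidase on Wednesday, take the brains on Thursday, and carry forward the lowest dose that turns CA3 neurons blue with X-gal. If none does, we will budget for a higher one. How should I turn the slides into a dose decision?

Move collection to Friday, a full 48 hours after injection, or later. On Thursday, activity will probably be mostly perivascular, so even an adequate dose could fail your test and push you toward needlessly high dosing.

Rank doses on CA3 staining above untreated knockout background, excluding vessels. The two-day onset is only loosely established and may vary with dose, so reserve some mice for 72 to 96 hours. Check those before rejecting any dose that stains only vessels, then carry forward the lowest that consistently labels neurons.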